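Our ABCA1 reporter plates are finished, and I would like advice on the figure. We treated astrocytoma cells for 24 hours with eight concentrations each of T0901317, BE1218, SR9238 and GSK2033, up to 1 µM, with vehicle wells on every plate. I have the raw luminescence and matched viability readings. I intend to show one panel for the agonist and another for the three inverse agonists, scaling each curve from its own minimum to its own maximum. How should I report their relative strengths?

Let the responses determine the panels. Your three "inverse agonists" share a label and a scaffold, but they need not share a direction. BE1218 can act as a partial activator of this reporter, with GSK2033 and SR9238 falling below baseline. Scaling each curve to itself would hide both its position relative to vehicle and its size.

Put every well on one scale, 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and let the axis run below zero. Call plateaus near 100 full agonists, lower positive plateaus partial agonists, and negative responses suppressors. Group the compounds at your working concentration, without ranking differences within replicate error.

Use your viability readings to exclude cell loss, and confirm directions with endogenous ABCA1 mRNA. For corroboration, measure SRC1 coactivator recruitment to LXRβ by TR-FRET, while taking efficacy from the cells. Avoid claiming inverse agonism from a negative value, since blocking endogenous sterols could also produce it.

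The evidence on BE1218 is narrow and conflicts with earlier reports, so report whichever direction your plates show.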